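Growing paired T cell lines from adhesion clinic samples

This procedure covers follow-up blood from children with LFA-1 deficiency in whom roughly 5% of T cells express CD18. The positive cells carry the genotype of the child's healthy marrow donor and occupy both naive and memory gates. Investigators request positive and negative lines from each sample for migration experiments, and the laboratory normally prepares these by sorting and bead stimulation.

Use the normal procedure for these samples. Expansion becomes unreliable when the positive minority consists of the patient's own revertant memory cells. Those can remain undivided after stimulation and be swamped by deficient cells, so they must be studied uncultured. The positives covered here come from a healthy graft and include naive cells, so they can be expected to grow.

1. Record the CD18-positive fraction and its subsets on arrival, so that each line has a documented starting composition.
2. Sort positive and negative T cells and check their purity, because carryover would blur the later comparison.
3. Stimulate both fractions with CD3/CD28 beads and IL-2. Deficient cells also respond to this treatment, so one protocol serves both.
4. Count, feed and split the cultures regularly, since crowding reduces viability.
5. Restain at harvest and freeze early aliquots, which confirms identity and limits drift.
6. Run migration assays at the same time after stimulation, because activation state affects movement. Label each line's origin, since donor and recipient differ at genes other than ITGB2.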